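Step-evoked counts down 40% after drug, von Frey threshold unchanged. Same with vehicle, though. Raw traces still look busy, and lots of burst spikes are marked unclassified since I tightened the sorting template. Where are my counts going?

Most likely my counts are going into the unclassified pile. Spikes shrink and change shape during bursts, so the tighter template would reject them while keeping the isolated spikes near von Frey threshold. With vehicle showing the same drop, I have no evidence of a drug effect yet.

The quickest check is to take a few drug and vehicle files and add sorted and unclassified spikes within each step, before and after treatment. If the totals hold steady, it's sorting. I also need to confirm that baseline and treatment were sorted with the same template. If they were, a gradual loss of amplitude could be pushing later spikes outside it.

I'll overlay the rejected waveforms on the accepted ones, rebuild the template to include late burst spikes from both periods, and re-sort everything blind to treatment. Intervals under about 1 ms would warn me that I've let in a second unit. For clean single units, a simple amplitude window will do, checked against a few hand counts.

If the raw totals fall too, I'm probably seeing fatigue from repeated steps, or possibly a solvent effect. A buffer-only time course will separate them. If buffer also drops, I'll rest fibers two to three minutes between steps and check that the probe hasn't shifted. If only vehicle does, I'll lower the solvent concentration.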